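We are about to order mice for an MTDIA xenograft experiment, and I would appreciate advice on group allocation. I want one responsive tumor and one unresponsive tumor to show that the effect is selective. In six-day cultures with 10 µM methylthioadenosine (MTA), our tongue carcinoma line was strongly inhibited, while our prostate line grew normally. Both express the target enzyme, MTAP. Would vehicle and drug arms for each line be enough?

Those arms are reasonable, but hold the order, because you have yet to establish an unresponsive line. Prostate cells can ignore this treatment for six days and then show a nanomolar IC50 at twelve, possibly because an early rise in MTAP buys them time. The tongue line's quick response does not exclude this, and weeks of dosing might inhibit both tumors.

Qualify the comparator in culture for at least 12 days. Test a broad dose range from roughly 1 nM at 0, 10 and 20 µM MTA, since 10 µM alone can greatly understate sensitivity. Replenish everything every 48 hours. Count viable cells on days 4, 8 and 12, expanding into larger flasks as you go. Allowing for cells removed, find the dose that leaves half as many cells as the same MTA level alone.

Prolong the run if that dose keeps decreasing, and repeat contradictory readings. If the curves remain flat throughout, proceed. Otherwise, choose another comparator. Evidence for this schedule is narrow, especially as a guide to animals, so confirm the tumor's behavior in a small pilot.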